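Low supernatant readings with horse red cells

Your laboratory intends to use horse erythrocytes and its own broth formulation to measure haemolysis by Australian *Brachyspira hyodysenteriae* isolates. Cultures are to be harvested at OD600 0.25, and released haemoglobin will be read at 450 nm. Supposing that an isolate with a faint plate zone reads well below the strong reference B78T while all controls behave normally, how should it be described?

The low reading may hold only for that harvest. With sheep erythrocytes, an isolate of this species can be weak at OD600 0.25, in agreement with its plate zone, and nevertheless match B78T at 0.55. Repeating the early harvest would not reveal this. Whether the same happens with horse cells, other broths or Australian weak lineages remains open, so use these densities as your starting point.

Collect supernatants at OD600 0.25 ± 0.05 and 0.55 ± 0.05 from the isolate, B78T and a known weak strain. Assay them with fresh broth and 2% Triton-X controls. Check that your materials clearly separate the two control strains at both densities, then compare the isolate with B78T at each.

If the gap closes, run both supernatants in twofold dilutions, because saturation could conceal a difference. Equality that disappears under partial lysis is no evidence of equal activity.

Report both results with the broth and cell type. Describe the isolate as weak if it stays low, and flag it weak/strong if it reaches a match that survives dilution.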